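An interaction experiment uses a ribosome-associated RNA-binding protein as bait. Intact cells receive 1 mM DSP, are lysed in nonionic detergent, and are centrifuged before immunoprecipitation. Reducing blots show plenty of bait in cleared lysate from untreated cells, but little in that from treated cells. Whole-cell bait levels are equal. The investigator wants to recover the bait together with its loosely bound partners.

**1. Most people would next try 500, 250 and 125 µM DSP. Why might that fail?**

All three may still be excessive. The missing bait is probably crosslinked into networks that spin out. For FMRP-like baits, the dose that preserves solubility can lie around 1–10 µM, about a hundredfold below convention.

**2. How should the dose be chosen instead?**

Center the search near 10 µM, testing 0, 0.5, 1, 5, 10, 25, 50 and 100 µM at fixed cell density and volume. Crosslink for half an hour at room temperature, quench with Tris, lyse and spin. Quantify bait and a known partner on reducing blots, loading equal cell equivalents of each fraction. Calculate R = pellet signal / soluble signal, and use the greatest dose before either protein's R clearly exceeds its value without DSP.

**3. Does restored solubility mean that the experiment works?**

It does not, since uncrosslinked bait is soluble too, and this range is untested beyond FMRP. Seek slower-migrating species under non-reducing conditions, and compare partner recovery with that from untreated cells.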